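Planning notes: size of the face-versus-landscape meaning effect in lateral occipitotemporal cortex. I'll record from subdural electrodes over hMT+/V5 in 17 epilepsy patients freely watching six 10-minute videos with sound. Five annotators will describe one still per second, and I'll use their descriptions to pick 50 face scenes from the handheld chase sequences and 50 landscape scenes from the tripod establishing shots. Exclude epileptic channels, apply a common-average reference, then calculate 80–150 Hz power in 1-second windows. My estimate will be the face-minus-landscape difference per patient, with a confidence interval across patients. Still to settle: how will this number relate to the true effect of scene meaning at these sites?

The number will not estimate the effect of meaning. It will probably be shifted strongly toward faces, and could be large and positive even if the true semantic effect is zero.

The reason is that the categories also differ in motion. Every face scene comes from a handheld chase, with camera shake and moving bodies, while every landscape comes from a largely static tripod shot. That might matter little at sites indifferent to motion, but hMT+/V5 is specialised for it, and 80–150 Hz power tracks local activity. Chases probably also have louder sound and provoke more eye movements. The annotators see only stills, so their descriptions won't capture these differences.

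Nothing in the analysis removes this. Common-average referencing subtracts signal shared across electrodes and leaves local motion responses largely intact. All 17 patients watch the same clips, so they share the bias, and the confidence interval could be tight around the wrong value. Regressing out motion won't reliably help either, because with almost no overlap between categories the model cannot separate motion from meaning.

I need to change the scene selection. I'll compute optical flow, contrast and sound level for every window, then match faces and landscapes on these, drawing on static close-ups and moving landscape shots. Remaining differences can go in as covariates. If the videos lack such scenes, I'll add matched clips or report the contrast only as chase versus establishing shot.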